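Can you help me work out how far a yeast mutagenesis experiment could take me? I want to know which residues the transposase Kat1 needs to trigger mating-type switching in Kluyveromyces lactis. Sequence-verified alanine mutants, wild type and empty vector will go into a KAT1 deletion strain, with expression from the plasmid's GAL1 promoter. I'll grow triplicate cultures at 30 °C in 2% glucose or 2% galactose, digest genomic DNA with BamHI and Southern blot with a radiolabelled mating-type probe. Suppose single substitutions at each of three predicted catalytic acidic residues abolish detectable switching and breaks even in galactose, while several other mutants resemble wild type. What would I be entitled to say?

The sugars do more than control the promoter. Carbon source can affect growth and the nutrient signals governing switching, and glucose may repress GAL1 incompletely in K. lactis. However, mutants are compared with wild type and empty vector in the same sugar, so neither effect explains a mutant-specific loss. Some wild-type switching in glucose would simply suggest leaky expression.

The alanine substitutions could also destabilize Kat1, which sequencing cannot reveal. For that to explain the pattern, all three would have to remove nearly all functional protein despite induction, while other substitutions were tolerated. This is less likely than loss of the predicted metal-binding site, although an immunoblot would test abundance.

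Extraction and BamHI digestion could obscure some break intermediates, but they treat all strains alike, and switched products provide a separate, stable readout.

Provided wild type switches and empty vector does not, you can say that each of the three acidic residues is required for detectable Kat1-dependent breaks and switching in vivo, at or before cleavage. This strongly supports their predicted catalytic role, while direct proof would need purified mutants that fold and bind DNA but cannot cut it. The other tested side chains are individually dispensable under these conditions, although overexpression could mask partial defects.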